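Network comparisons are meant to reveal whether disease genes have special connections. My reading says random controls usually exaggerate this, because disease genes favour functions that are unusually connected anyway. Controls with the same mix of functions are fairer. Generally, a group's composition can generate a score by itself.

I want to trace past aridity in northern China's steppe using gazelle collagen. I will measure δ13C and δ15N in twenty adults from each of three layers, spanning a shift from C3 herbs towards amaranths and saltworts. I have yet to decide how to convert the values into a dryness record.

My layers differ in composition too, and whatever that adds will be read as the thing I am tracking. Forage type stands in for gene function: gazelles eating more C4 could exaggerate drying, much as they would suggest manured fodder if they were sheep.

Wild C4 herbs in this region average about 2.3‰ above C3 herbs at shared sites, roughly 1–5‰ by species. The wider evidence is mixed, so I will measure the offset within unmanured sites, where climate is the same for both. Matched gazelles may be scarce, so I will estimate C4 fractions from δ13C, subtract the offset times each difference between layers, and interpret only the remaining δ15N change.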